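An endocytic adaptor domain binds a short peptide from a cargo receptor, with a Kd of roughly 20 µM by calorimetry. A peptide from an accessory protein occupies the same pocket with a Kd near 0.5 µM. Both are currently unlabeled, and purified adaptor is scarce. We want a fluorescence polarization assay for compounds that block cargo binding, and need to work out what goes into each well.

Most people would first label the cargo peptide. But polarization reflects the bound fraction, f = free protein/(Kd + free protein). Rearranging and adding bound protein gives total protein P = Kd × f/(1 − f) + f × L, where L is total tracer. Half binding therefore requires about 20 µM adaptor with cargo, versus 0.5 µM with the accessory peptide. Extra protein soaks up inhibitors, and dye may make cargo insoluble. Since blocking the shared pocket displaces either peptide, label the accessory peptide, check its solubility and Kd, and keep cargo unlabeled as the displacement control.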